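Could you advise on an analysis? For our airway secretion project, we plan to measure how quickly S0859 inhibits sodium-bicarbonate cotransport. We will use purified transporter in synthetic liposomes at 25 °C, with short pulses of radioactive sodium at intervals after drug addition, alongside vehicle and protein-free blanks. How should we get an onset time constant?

You are assigning a whole time course to one drug action, which goes wrong when the drug also alters another process feeding the readout. In human bronchial cultures, S0859 does this: it briefly raises short-circuit current, probably by activating calcium-activated chloride channels, and so obscures the start of inhibition. People fitting those traces have to skip or remove the rise.

However, that response needs cellular machinery besides the transporter, whatever the channel proves to be. Your liposomes contain one purified protein, so the machinery is missing and your early points are usable.

Subtract the protein-free blanks, express each uptake rate relative to its time-matched vehicle, and fit an exponential decline to a plateau, beginning with the first fully mixed sample. Keep the pulses short relative to the decline, and call the result an apparent time constant at that concentration.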